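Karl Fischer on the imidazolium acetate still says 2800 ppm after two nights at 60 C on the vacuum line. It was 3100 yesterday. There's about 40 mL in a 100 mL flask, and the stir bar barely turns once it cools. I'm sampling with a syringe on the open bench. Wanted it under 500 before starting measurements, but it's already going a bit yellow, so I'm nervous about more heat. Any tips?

Stay at 60 C, since yellowing can signal decomposition. Most likely water is escaping too slowly from a deep, viscous pool, with sampling adding some back.

1. Test the sampling first. Backfill with dry nitrogen, draw warm liquid through a septum with a dry syringe, and titrate immediately in triplicate. A lower result implicates bench air, which acetates absorb water from within minutes.
2. Move it to a 500 mL flask with a large stir bar, and stir warm for another two or three days.
3. Confirm you have about 0.1 mbar or better at the flask, with a fresh cold trap.

If it stalls, sparge with dry nitrogen at 60 C and check purity by NMR. Reaching 500 ppm is hard for acetates, so you may need to accept about 1000 and report water content before and after measuring.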